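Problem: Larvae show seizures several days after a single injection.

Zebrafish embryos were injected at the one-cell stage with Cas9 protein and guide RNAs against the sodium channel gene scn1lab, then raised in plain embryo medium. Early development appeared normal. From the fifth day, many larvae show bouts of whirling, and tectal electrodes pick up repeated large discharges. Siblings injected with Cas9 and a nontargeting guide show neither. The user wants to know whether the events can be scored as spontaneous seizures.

Late seizures are hard to interpret when the injected material is a convulsant. Kainic acid, for example, can remain in a larva's head for days, so tissue levels must be measured before the events are called spontaneous. These embryos received only gene-editing reagents and grew up in plain medium. There is no convulsant to clear, so no clearance assay is needed. Score the events as spontaneous and characterize them in the usual way.

1. Select targeted larvae and age-matched injected controls from several independent clutches. Apply the same exclusions for gross injection damage to both groups, and code the dishes so that scoring is blind.

2. Let the larvae settle in the recording plate, then track swimming under steady lighting and temperature. If small twitches are of interest, film the tails at high magnification in methylcellulose, since ordinary tracking can miss them.

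3. Embed each larva in low-melting-point agarose and record tectal field potentials. Keep electrode placement, immobilization and recording length the same for both groups.

4. Set amplitude and duration criteria before scoring, and reject movement artifacts. Count discharges per larva, and compare power in the 1–60 Hz band with that of controls of the same age.

5. Analyze the behavioral and electrical results separately, because unusual swimming does not always come with a discharge.

6. Extract DNA from each recorded larva and sequence the target region to confirm editing. Expect some variation in severity, as injected animals are mosaic. Use independent guides or a stable mutant line to confirm that the phenotype belongs to the intended gene.

7. Report the proportion of larvae affected, together with event frequency and duration.

If the discharges recur in edited larvae and the controls remain quiet, describe the result as spontaneous recurrent seizures following scn1lab disruption.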